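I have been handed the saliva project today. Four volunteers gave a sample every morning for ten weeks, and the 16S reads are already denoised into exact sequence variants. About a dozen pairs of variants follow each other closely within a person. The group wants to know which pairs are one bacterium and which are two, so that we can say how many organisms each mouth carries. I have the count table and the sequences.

The natural first move is to plot each pair's ratio, merge those showing only counting noise, and split those with autocorrelated residuals. But two species sharing a niche can hold a flat ratio, and true gene copies can wander if resident strains carry them in different proportions. Covariation, checked in counts and proportions, only gives me candidates.

I will classify both sequences against a curated oral database and calculate their identity. Then comes the deciding work, which is to BLAST both against whole genomes of both taxa and their relatives, recording each variant's best full-length hit per genome.

If a tightly covarying pair matches exactly at separate loci in one genome, I will merge it, noting any drift as possible strain mixture. If each fits its own taxon and misses the other's by well over the usual 1% or so between copies, I will count two, however flat the ratio. Close pairs never found together stay unresolved and get counted both ways, since drafts often collapse copies.

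References only show what is possible, so I will check merges against genome copy ratios and look for mornings when one variant is abundant alone.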